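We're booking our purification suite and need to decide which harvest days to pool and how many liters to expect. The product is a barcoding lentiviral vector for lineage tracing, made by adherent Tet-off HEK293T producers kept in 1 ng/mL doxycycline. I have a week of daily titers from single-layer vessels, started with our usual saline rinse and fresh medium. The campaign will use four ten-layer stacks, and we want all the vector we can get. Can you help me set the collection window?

Change the induction first, because your window depends on it. Leave out the saline rinse. Washing these producers tends to shrink the multi-day total and make it less reproducible, probably by weakening attachment. Your existing curves could therefore lead you to stop collecting while unrinsed cells would still be productive.

You will still get induction. Residual doxycycline is the initial concentration × leftover volume / (leftover + added volume). With 30 mL left and 1,250 mL added, the medium holds roughly 0.02 ng/mL, neglecting drug in the cells, and each later feed lowers it.

I would get new curves as follows.

1. Set up replicate ten-layer stacks at about 20,000 cells/cm², without poly-L-lysine, and allow 96 hours of growth with doxycycline. Full scale matters, since you should expect roughly a quarter less per area than from single layers.
2. Empty each stack gently and go directly to a slow fill with 1,250 mL of warm, doxycycline-free complete medium. Nothing goes over the cells in between.
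3. Even out the layers and incubate.
4. Replace the medium after 24 hours, discarding what comes off.
5. Collect and replace it at 48 hours and every day afterward. Log volume, infectious titer and detached cells each time, and finish when detachment is substantial.
6. Multiply titer by volume for each day, and sum the days to get each stack's yield. Divide by growth area when comparing vessel sizes.

Pool through the last day that consistently adds enough vector to justify processing its volume. Four stacks supply about 5 L per collection, so six collections would mean booking for about 30 L.

The case for skipping the rinse rests on little data, so don't budget for a particular gain. If your cells stay attached but are slow to start producing, run rinsed and unrinsed vessels side by side before fixing the dates.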